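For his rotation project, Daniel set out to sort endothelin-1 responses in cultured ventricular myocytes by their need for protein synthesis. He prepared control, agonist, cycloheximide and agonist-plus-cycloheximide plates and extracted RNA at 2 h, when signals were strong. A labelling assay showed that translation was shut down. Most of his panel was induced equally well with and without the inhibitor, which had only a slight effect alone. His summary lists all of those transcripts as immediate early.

Comparing plates at one convenient time is the usual approach, but it cannot distinguish a transcript that was never inhibited from one that was inhibited and recovered. A transcript can lack half its induction at 1 h and look normal an hour later. The likely reason is that cycloheximide also activates stress kinases and stops feedback repressors from being made, letting RNA go on accumulating. Daniel's controls cannot exclude this. Indeed, immediate early transcripts are often superinduced by 2 h, so mere equality deserves a closer look.

He should relabel the list "cycloheximide-resistant at 2 h, class unresolved" and test each transcript when it begins to rise.

1. Sample an endothelin-1 time course at 0.5, 1, 2 and 4 h. This locates onset but does not settle class, since second phase transcripts can appear within an hour.
2. Collect control (U), agonist (S), inhibitor (C) and combined (B) plates at onset and afterwards, typically at 1 and 2 h. Begin with 20 μM cycloheximide 10 minutes before the agonist, giving C the same total exposure.
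3. Wherever induction is significant, compute inhibition from linear values as 1 − (B − U)/(S − U). Also compute 1 − (B − C)/(S − U), which assumes additivity, and mark any disagreement in class.
4. Assign immediate early when inhibition remains below 20% from onset, including superinduction. Assign probable second phase for early inhibition of 20–80%, whatever happens later. Assign clear second phase above 80% if the inhibitor alone has no effect.
5. Graph all four conditions against time, looking for an early gap between S and B that later closes.

That graph matters because the supporting evidence concerns groups of transcripts and may not hold for each of his. The cutoffs are conventions, and partial inhibition suggests only that full induction requires new protein.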